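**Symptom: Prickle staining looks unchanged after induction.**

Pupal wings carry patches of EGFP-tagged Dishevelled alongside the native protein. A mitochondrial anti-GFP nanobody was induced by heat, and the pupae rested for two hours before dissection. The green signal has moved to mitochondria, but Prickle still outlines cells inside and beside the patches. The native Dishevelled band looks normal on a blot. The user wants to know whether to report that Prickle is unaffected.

**Likely cause:** You may have sampled after recovery. Sudden sequestration can release Prickle despite native Dishevelled, yet membrane staining can return within an hour. Agreement with null clones proves little, because they can retain junctional Prickle too.

**Remedy:**

1. Repeat with fixation immediately after induction, then hourly. This is the most important change. Score membrane association and asymmetry separately, since returning Prickle can be spotty and unpolarized.
2. Keep removal fast. Drive the effector directly from a heat-shock promoter for 90 to 120 minutes at 38°C. Longer shocks kill pupae, and RNAi is too slow. Raise leaky stocks at 18°C, and include heat-only, uninduced and effector-without-target controls.
3. Test the tagged protein both with and without native Dishevelled. Stain for the native pool's location, because a normal band shows only that it is present.
4. Map the surrounding tissue, since release can travel distally into cells with no tagged protein. Place a circle of constant size in the cytoplasm, clear of membranes, and measure successive cells outward on each side. Average per wing, and use cells where the profile reaches baseline as the reference.
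5. Photobleach fluorescently tagged partners and calculate stable amount = prebleach intensity × (1 − normalized recovery plateau). Follow several, because Frizzled can lose stability while Flamingo still looks normal.
6. Confirm with an independent tool, such as inducible protease cleavage, and establish its recovery timing separately. Check total partner levels, E-cadherin and the cytoskeleton to exclude degradation or general junction damage.

**Limits:** Extraction may destabilize multivalent complexes or drag untagged molecules along, but neither explanation is proven. Evidence for dominance covers one scaffold in one tissue with one endogenous gene copy. Two copies might buffer better, so vary the ratio of tagged to untagged protein in your own stocks.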